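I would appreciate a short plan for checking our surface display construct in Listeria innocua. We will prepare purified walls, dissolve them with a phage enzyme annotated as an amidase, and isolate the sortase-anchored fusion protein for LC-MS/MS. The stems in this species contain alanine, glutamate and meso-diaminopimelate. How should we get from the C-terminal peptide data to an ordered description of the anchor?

Search stems with and without L-Ala, including dimers and sugar-bearing forms, then fragment them. Annotation can mislead: a protein released from intact C. difficile by the presumed amidase CD27L's catalytic domain carries stems beginning at D-Glu. The main one ends in alanine and exactly matches an untrimmed tripeptide (+372.164 Da). Whether your walls behave similarly is unknown.

At that mass, using only stem-specific ions, call Glu first if Glu departs (129.043 Da) without Ala and an 89.05 Da loss also appears. Call L-Ala first only for losses of 71.037 or 200.080 Da instead. Failing either clear pattern, report composition only.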